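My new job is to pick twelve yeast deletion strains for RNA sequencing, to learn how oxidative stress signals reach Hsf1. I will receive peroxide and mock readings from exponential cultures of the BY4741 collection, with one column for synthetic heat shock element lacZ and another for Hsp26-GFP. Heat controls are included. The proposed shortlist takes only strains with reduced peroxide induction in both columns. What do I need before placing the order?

First I need the wild-type rows. A deletion cannot measurably reduce an induction that was never there, and in this background peroxide can turn on lacZ without clearly raising Hsp26-GFP. If that happens here, the overlap would mostly reflect noise in the GFP column, and I could spend the budget on the wrong twelve. Good heat controls would not protect me.

This varies from lab to lab, so I should establish it for our cultures. If the wild-type data are sparse, I'll request three cultures at A600 0.2–0.8, with both reporters under mock, heat and two peroxide doses, each at an early and a late time.

I also want a second stress to show that the reporter works in each mutant. I mustn't automatically drop heat failures, though. Without SIR2, this lacZ reporter loses its heat response and keeps its peroxide response.

If both wild-type readouts rise under the screen's conditions, I'll use the overlap. If only lacZ rises, I'll rank on lacZ, and try target mRNA and a construct with mutated heat shock elements before describing the order as an Hsf1 experiment.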